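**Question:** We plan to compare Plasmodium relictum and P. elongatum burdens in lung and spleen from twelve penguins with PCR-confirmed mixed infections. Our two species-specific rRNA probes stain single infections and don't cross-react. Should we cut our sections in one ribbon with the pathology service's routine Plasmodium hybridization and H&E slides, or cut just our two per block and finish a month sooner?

**Best answer:** With just two slides, your total would be the sum of whatever two different detectors recognise. When recognition varies among sequences, the poorly recognised member shrinks, the other's share grows, and the output still looks tidy. In reptile blood surveys, PCR primers designed for Hepatozoon favour a related parasite when both are present, so a doubly infected animal can give a clean sequence of the relative alone.

Your probes aren't competing in a PCR, but unequal detection could likewise make one species seem minor. Species probes can pass both your controls and still miss meronts in co-infected tissue. Poor access to folded rRNA is one untested explanation.

Take the shared ribbon, making sure that the service uses a genus-wide probe on the section between your two. Do this for every block, because the shortfall comes and goes. Count meronts per unit area in matching regions, excluding blood stages, and use repeat genus sections to gauge sampling variation. If species densities A and B add up to genus density G, ordinary shares are reasonable. If they fall short, report A/G, B/G and an unassigned fraction of 1 − (A + B)/G.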